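When you classify quorum-sensing peptides with a receptor moved into another species, a native inhibitor can look like an activator. This happens in Bacillus subtilis receiver cells, which carry staphylococcal group-I AgrC, AgrA and a P3-GFP reporter but make no autoinducing peptide (AIP). AIP-III inhibits group-I agr in Staphylococcus aureus, yet alone at 10 µM it activates the S. aureus receiver, though less than cognate AIP-I does. Some S. epidermidis inhibitors likewise activate the S. epidermidis receiver. Testing peptides only on their own would label these as agonists.

One possible explanation is that AgrC responds differently outside its native membrane; AIP-III also activates the S. aureus receptor in vitro. Another is that these peptides are weak partial agonists in either host, with their activation hidden in native cells that make AIP. Receivers also use induced plasmids and lack native feedback, so run matched AIP-free reporters in both species if you need to settle whether the host is responsible.

Response size can mislead too. In the S. aureus receiver induced with 1% xylose, background is high, mainly because of basal AgrA activity, and cognate AIP only about doubles the signal. Measure your window first by comparing uninduced cells, induced cells, and induced cells with cognate AIP. If it is narrow, less inducer is the first thing to try. Recheck known inhibitors, because dropping to 0.1% xylose weakens most of them in B. subtilis carrying the whole S. aureus agr operon.

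Then test every candidate both alone and against cognate AIP, including apparent activators. In the S. epidermidis receiver, use 1 µM candidate against 200 nM S. epidermidis AIP-I, in TSB with 0.01% xylose, and read at 24 hours. Expect this to reveal inhibitors even when they activate alone. A peptide that raises signal alone but lowers it in competition may be a partial agonist in that reporter.

Check first that competition works as well in the S. aureus receiver, since AIP-III fails to inhibit the whole-operon strain, which makes its own AIP. Don't assume that the activation carries over to other AgrC groups or hosts.

Most inhibitors do not activate alone, though in the S. epidermidis receiver they look inactive without competition. S. epidermidis agonists remain agonists. The window is not always narrow: it exceeds thirtyfold in the S. epidermidis setup, which differs in agr proteins, P3 promoter, medium and inducer level. For that species, copy the whole setup before varying its parts.

Use receivers to screen, but call a peptide an activator in the native species only after testing it in competition and confirming it in a native-species reporter.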